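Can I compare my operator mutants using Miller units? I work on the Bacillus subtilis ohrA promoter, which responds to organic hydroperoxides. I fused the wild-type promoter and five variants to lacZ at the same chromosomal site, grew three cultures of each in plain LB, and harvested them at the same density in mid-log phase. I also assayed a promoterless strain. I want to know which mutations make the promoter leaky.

Yes, Miller units suit this comparison. They become doubtful when cultures are dosed with oxidants, which can lower β-galactosidase activity by different amounts and make mRNA the better measure. Your cells grew in plain LB, so there was no treatment to damage the reporter, and no extra validation is called for.

Subtract the promoterless background from every reading, then divide each variant's mean by the wild-type mean. Show the individual cultures too, especially if the wild type is near background. Variants that exceed it beyond replicate scatter are your leaky ones.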